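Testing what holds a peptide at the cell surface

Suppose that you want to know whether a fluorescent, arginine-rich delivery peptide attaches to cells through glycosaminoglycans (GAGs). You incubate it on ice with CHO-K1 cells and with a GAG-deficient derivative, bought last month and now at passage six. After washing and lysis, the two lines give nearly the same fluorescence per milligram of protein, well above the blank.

This result is inconclusive until you know what the mutant flask contained. Even a young stock can carry cells that make heparan sulfate (HS), and they can take over within weeks. If a fraction f binds like the parent, the difference in mean signal shrinks to (1 − f) times its true size. A lysate conceals the mixture, and replicates inherit it. How often this happens is unknown, so examine your own culture.

Stain both lines with the anti-HS antibody 10E4 at the passage used for binding, allowing about an hour of recovery in medium after trypsin. Include a viability dye and a secondary-only control, and inspect the flow cytometry histograms for positive mutant cells.

If you find them, plate at 0.5–1 cell per well, confirm single colonies under the microscope, and stain about twenty clones. Freeze a negative clone and a positive sibling, then compare their binding on ice, restaining alongside.

Equal binding above assay background supports HS independence only when one line is uniformly negative and the other positive.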